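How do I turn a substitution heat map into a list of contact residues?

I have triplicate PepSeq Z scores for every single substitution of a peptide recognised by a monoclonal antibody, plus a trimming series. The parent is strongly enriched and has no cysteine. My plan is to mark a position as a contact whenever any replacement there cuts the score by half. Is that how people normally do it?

That rule will probably mark flanking positions as contacts. Introducing cysteine tends to depress PepSeq enrichment anywhere in a peptide, so the worst substitution at a position may say nothing about what the antibody touches. Do not count on dimerisation to boost those variants. Other flanking replacements can also swing scores well up or down, without a consistent pattern by amino acid, so a halving can come from context alone.

Start with the positions outside your trimmed epitope and sort their variants by incoming residue. Calculate the median of cysteine Z divided by wild-type Z to size the cysteine loss. Then look at the scatter of everything else to see what ordinary flanking variation looks like. This check matters because the pattern has been examined for very few antibodies.

Next, call a position critical only if most replacements abolish binding. For a strong parent like yours, a working rule is mean Z below 5 for at least 12 of the 19. Never call a contact from cysteine alone, and verify that your calls lie inside the trimmed epitope.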